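Dear colleague,

A cushion of sucrose can rescue a zebrafish editing experiment. Spinning nuclei through it leaves behind injected plasmid that sat in the cytoplasm, probably unedited. Without that step, the leftover copies can make an effective guide RNA seem useless.

Biofilm workers have a similar trouble. They dissolve the stain from a well's surface ring and floor together, and a thick ring can conceal extra growth on the floor. Both groups lose a local effect by measuring the whole.

That brings me to your proposal.

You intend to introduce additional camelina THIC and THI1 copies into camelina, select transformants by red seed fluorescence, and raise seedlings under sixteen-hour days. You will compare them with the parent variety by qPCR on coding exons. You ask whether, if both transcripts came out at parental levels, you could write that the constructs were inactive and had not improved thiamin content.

Your measurement also takes in more than the part you manipulated. The transgenic RNA is your nuclear plasmid or floor film, and the resident RNA is everything measured with it. Should the resident share decline, you would report failure in plants that had worked.

I wouldn't write either claim. In Arabidopsis, this gene pair can lift free thiamin more than tenfold without lifting either total. The resident genes are apparently repressed, THI1 included, though only THIC has the riboswitch. For camelina I can only suspect the same.

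Write that the transgenes may be active and thiamin elevated, pending measurement. Then assay a transcribed feature unique to each construct, with the parent as a negative control. Test repression through native-only untranslated regions, and quantify free thiamin and each phosphate separately in seedlings harvested alongside.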